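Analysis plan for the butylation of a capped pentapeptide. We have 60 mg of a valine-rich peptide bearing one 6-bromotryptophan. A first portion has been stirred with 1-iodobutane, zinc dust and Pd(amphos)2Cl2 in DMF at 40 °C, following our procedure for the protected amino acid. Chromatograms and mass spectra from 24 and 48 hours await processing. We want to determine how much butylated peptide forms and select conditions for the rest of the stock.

The usual first move is to calculate bromide consumption and, if it is low, add heat or reagents. We will not rely on this. A hydrophobic peptide may dissolve poorly in neat DMF, where it stalls and loses bromine. Forcing conditions is an unreliable cure, and consumption includes the debrominated material.

1. We will integrate product, bromide and debrominated peptide separately at 220 nm, expressing each as a percentage of their sum. Debrominated peptide lies 78 Da below the bromine-79 precursor.
2. We will check dissolution at working concentration in DMF and in 3:2 DMF/DMSO. If DMF dissolves it poorly, we will run small reactions in 3:2 and 3:1 mixtures, accepting some solid in the latter. The coupling tolerates DMSO, but neat DMSO tends to give less product, possibly through metal coordination. These ratios come from a single peptide without a matched DMF control, so we will hold iodide loading constant and include that control.
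3. Zinc will be stirred in 2% aqueous HCl for about four minutes and washed quickly with water, ethanol, acetone and dry ether. It will be vacuum-dried at 100 °C for one hour, stored under argon and redried for 30 minutes before use.
4. Peptide solutions in anhydrous solvent will be degassed with argon for 30 minutes.
5. Each argon-filled vial will receive 4.4 equivalents of zinc and 10 mol% catalyst, followed by solvent, four equivalents of iodide and peptide solution. After a five-minute purge, it will be sealed and stirred vigorously at 40 °C for 24–48 hours.
6. We will select the solvent giving the most product, seeking 80–90% with under 10% debromination. A large shortfall will prompt checks of solubility and dryness before any reagent increase.
7. The chosen mixture will be cooled, centrifuged and purified by reversed-phase HPLC, with purity confirmed by NMR.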